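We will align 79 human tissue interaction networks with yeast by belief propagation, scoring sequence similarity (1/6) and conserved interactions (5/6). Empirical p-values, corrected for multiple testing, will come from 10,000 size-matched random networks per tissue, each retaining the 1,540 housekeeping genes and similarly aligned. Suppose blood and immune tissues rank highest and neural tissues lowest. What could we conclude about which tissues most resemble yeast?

I start with a tissue's expressed genes, which become a network and then an alignment score. Genes without yeast counterparts contribute little, and unrecorded interactions contribute nothing. The conserved housekeeping core contributes heavily, but it also sits in every random network, and size matching accounts for simply having more genes. What survives the comparison is therefore how well the tissue's remaining genes align, including their connections to that core, relative to a random selection.

Next I wonder whether the 1/6 and 5/6 weighting decides the order. It could if blood won on interactions while neural tissue won substantially on sequence. But the two components are coupled, since a conserved interaction needs matched proteins at both ends, and the same weights apply to the real and random networks. Ribosome production, replication and protein turnover, prominent in many blood and immune cells, supply both homologues and conserved complexes. Synaptic and neural signalling machinery generally supplies less of each. I would expect reweighting to move borderline tissues, but hardly to exchange the extremes. Comparing each component separately with its random distribution would show this using the existing alignments.

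Finally, the score becomes a p-value, which leaves effect size behind. With 10,000 random networks, the smallest value is about 0.0001, or roughly 0.008 after a Bonferroni correction for 79 tissues. That is enough to establish significance, although several top tissues may tie. I would not rank those finely, but ties cannot turn a bottom group into a top one.

I would conclude that, among these tissues and in the known interaction networks, blood and immune tissues most resemble yeast beyond the shared housekeeping core, and neural tissues least. That broad contrast is unlikely to be a product of the weighting. It supports yeast as a better model for the conserved processes enriched in blood and immune cells, without implying that yeast models immunity itself or that neurons lack conserved core pathways.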